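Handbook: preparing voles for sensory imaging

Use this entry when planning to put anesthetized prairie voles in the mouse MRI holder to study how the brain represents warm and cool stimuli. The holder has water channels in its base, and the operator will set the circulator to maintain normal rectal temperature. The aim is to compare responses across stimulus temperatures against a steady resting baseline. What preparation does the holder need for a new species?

1. Note the water temperature needed to maintain the vole. At about 38 °C or below, keep the holder, because it cannot heat skin to a noxious level. Above that, continue. In mice under isoflurane, such holders can reach 45 °C or more beneath the belly despite normal rectal readings, and voles need their own check.

2. Calibrate thin fiber-optic probes in the bore, because they can underread there by several degrees.

3. With rectal temperature steady, measure several belly contact points directly over the channels in a few voles. Other positions can miss the hottest contact.

4. Accept the holder if every point is within 2 °C of rectal, since it cannot warm skin beyond the contact temperature. For higher readings below about 40 °C, warm the surroundings, reduce the water temperature and repeat.

5. At about 40 °C or above, change to a grid inside a chamber with separately heated floor and shell. Air at 36.0 °C removes the hot spot in mice, so start there and adjust until the vole's rectal, back and belly readings agree at its normal temperature.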